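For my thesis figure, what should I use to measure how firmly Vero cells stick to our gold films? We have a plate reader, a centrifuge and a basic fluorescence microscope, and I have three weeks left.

Use a centrifugation detachment assay, counting cells on your microscope before and after spinning. It applies a known force and fits into three weeks, provided you have a swinging plate rotor.

Attach bottomless wells or silicone chambers to the films and seed about 20,000 cells per square centimetre, so that cells remain separate. Include tissue culture plastic as a reference and a BSA-blocked surface as a weak control. Allow 30 to 60 minutes for attachment, stain with Hoechst at 1 µg/mL, and image marked fields. Gold blocks much of the light, so image from the cell side if necessary.

Fill the wells completely, seal without bubbles, and spin inverted for five minutes. Try 50, 200 and 500 g on separate samples, within the rotor's rating. Remove floating cells and recount the same fields, including an inverted, unspun control. Plot percentage retained against g, and report the value that removes half.

Spend week one on a pilot, week two on three independent repeats, and week three on the figure. Well-spread Vero cells may resist every speed, so shorten attachment to 15 to 30 minutes if nothing detaches.

Without a plate rotor, use a standardised wash, stain with 0.1% crystal violet, and read the extracted dye in a clear plate at 590 nm. Label that result as relative adhesion, since the force is unknown.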